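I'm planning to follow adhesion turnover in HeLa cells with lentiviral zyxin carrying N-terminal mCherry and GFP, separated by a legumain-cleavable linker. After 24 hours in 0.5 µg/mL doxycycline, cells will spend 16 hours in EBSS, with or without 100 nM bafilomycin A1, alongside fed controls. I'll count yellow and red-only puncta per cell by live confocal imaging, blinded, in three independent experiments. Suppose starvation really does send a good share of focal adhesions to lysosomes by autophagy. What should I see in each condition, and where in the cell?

I'll follow the reporter from synthesis. It enters the cytosol and exchanges with adhesions, glowing yellow in both places. An autophagosome carrying it is still yellow. After lysosomal fusion, acid quenches GFP and legumain cuts the linker, but both fragments stay inside, where the more resistant mCherry accumulates. Cleavage therefore shouldn't cost me the red signal.

Could zyxin get left behind? It exchanges within seconds to tens of seconds and leaves adhesions as tension falls, so captured material may be zyxin-poor, while bulk autophagy also takes up cytosolic reporter. That loosens the link between puncta and adhesions consumed, but both routes push the colors the same way.

I also wonder about mCherry delivered during induction. Bafilomycin cannot restore GFP that has already been digested, so some red-only puncta will persist. These should be near the fed background, and modest beside 16 hours of substantial starvation-driven delivery.

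So in fed cells I expect yellow streaks at the basal surface, especially the periphery, with diffuse cytosolic signal and a few red-only dots. In EBSS I expect fewer or smaller yellow adhesions, a few yellow autophagosomes, and many more red-only puncta, mostly perinuclear and above the adhesion plane. With EBSS plus bafilomycin, red-only counts should stay near baseline while yellow vesicles accumulate internally, without necessarily restoring adhesions. Fed cells given bafilomycin should accumulate fewer. I'd take z-stacks and count adhesions separately from vesicles, reading this pattern as lysosomal delivery of zyxin, which alone doesn't establish selective capture of adhesions.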